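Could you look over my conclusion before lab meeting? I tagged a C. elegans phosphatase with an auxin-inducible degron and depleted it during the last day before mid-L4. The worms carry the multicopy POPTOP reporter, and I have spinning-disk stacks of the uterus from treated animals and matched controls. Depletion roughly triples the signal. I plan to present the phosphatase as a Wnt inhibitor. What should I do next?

Hold off on "inhibitor." Here POPTOP can rise with nuclear POP-1, and even losing the activator LIT-1 brightens it two- to threefold. Labs report mixed results, so check that with a lit-1 mutant on your microscope.

Next, image uterine GFP::POP-1 after depletion. Also deplete in the seam throughout larval development and count those cells, normally 16 per side. Excess nuclear POP-1 with fewer seam cells would suggest that your phosphatase restrains POP-1 and may promote signaling, although seam evidence is indirect. Without that corroboration, report only that depletion raises the reporter.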